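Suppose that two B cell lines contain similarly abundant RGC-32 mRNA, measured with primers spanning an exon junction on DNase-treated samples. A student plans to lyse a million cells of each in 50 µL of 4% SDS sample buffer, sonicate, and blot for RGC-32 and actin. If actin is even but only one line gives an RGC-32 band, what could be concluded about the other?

Genomic DNA masquerading as transcript is a natural first thought, but the primer design and DNase treatment guard against it. The weaker link is the use of one molecule to certify the measurement of another. Substances differ in how readily they leave a sample, so a reference can be recovered well while the target falls below detection. Here, even actin establishes comparable loading, but leaves RGC-32 recovery unknown. The student risks declaring a complete block in translation in cells that make a little protein.

The blank lane would show only that RGC-32 is undetectable in this extract. In B cell lines, 4% SDS does not ensure its full recovery. Adding 300 mM NaCl raises the signal in positive cells and can reveal it in seemingly negative ones, so that the difference persists as high versus low. Disruption of ionic interactions is a plausible but untested explanation.

The student should therefore split both cultures into equal pellets, lyse with and without 300 mM NaCl, sonicate and heat identically, and compare equal cell equivalents on one blot. Any reproducible new band should be confirmed by knockdown. If it remains faint relative to the mRNA, proteasome inhibition and a cycloheximide chase come next, both using the improved buffer.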